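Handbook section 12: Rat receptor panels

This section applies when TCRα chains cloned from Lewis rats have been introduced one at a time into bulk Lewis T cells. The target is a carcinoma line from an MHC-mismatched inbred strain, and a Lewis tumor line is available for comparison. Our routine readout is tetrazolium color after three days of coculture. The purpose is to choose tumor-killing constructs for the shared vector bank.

1. Prepare both carcinoma cells and splenocytes from the carcinoma's strain, with Lewis counterparts. Killers do not always proliferate against tumor, so omitting splenocytes may forfeit around half.
2. Arrest stimulators with mitomycin C at 37°C so that they cannot multiply. Use 25 µg/mL for 45 minutes for splenocytes and 50 µg/mL for 60 minutes for tumors. Wash three times.
3. Culture 100,000 responders with 300,000 splenocytes (round-bottom) or 50,000 tumor cells (flat-bottom) in 200 µL for 72 hours. Read triplicates and repeat to establish reproducibility.
4. Score each assay by ANOVA with Tukey's correction. To exclude background, responses must exceed syngeneic and responder-only wells, and identically stimulated untransduced and vector-only cells.
5. Accept a pass in either assay, because each can miss killers.
6. Confirm killing, since splenocytes may carry antigens the carcinoma lacks. After 24 hours at 2:1 with untreated fluorescent targets, measure the propidium iodide-positive target fraction. Bank chains that significantly outkill control T cells and spare the Lewis tumor.
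7. Verify arrest and test some rejected chains for killing, because this guidance rests on limited mouse evidence.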